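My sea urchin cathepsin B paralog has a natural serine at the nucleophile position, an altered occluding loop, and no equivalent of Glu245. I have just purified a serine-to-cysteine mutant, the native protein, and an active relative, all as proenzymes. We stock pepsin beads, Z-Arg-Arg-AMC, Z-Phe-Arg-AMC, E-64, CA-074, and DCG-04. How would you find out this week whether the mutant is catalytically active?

Build the week around comparing mutant with identically handled native protein. Demanding textbook inhibition could give a false negative, since a revived paralog can work while resisting E-64 and escaping DCG-04. Your altered loop may also weaken CA-074 binding, and missing Glu245 may prevent Z-Arg-Arg-AMC cleavage. These predictions rest on little evidence, so yours may prove fully sensitive.

First, find the shortest activation that gives peak activity, because self-degradation can follow quickly. Use the beads at pH 4 and room temperature, sampling from the first minute. Add pepstatin A to 10 µM, spin, and transfer directly into 200 µL reactions containing 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT in citrate-phosphate. Try several pH values, including 6.

Next, repeat at different enzyme concentrations. The mutant is active if its rate tracks processing and concentration while the native protein and beads-only mock match the blank. Confirm protein digestion under pepstatin and survival of processed native protein.

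Finally, characterize both inhibitors at 0.01–100 µM. Preincubate inhibitor and vehicle samples for fifteen minutes each, so decay cannot masquerade as inhibition.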